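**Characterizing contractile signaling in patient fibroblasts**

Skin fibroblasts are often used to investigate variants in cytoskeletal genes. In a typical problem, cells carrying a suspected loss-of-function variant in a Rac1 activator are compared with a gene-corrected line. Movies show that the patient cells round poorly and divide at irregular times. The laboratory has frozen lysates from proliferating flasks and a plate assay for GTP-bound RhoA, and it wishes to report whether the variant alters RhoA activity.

A defect in division calls for measurements at defined points in the cell cycle. The frozen lysates supply only an average. When a fraction f of cells has a k-fold increase and activity is otherwise equal, the measured ratio is about 1 + f(k − 1). A doubling in one cell out of ten therefore gives 1.1, which is easily lost in assay noise. Since Rac1 loss can raise RhoA selectively in G2, fresh samples should be prepared as follows.

1. Pilot the arrests in both lines. Adopt the shortest exposures that give comparable enrichment by DNA content without killing cells.
2. Plate three sets per line in constant serum, aiming for similar subconfluent densities on a shared harvest day. Avoid serum starvation, which depletes G2 cells.
3. Give the first set vehicle. Bring the second to G1/S with 2 mM thymidine for 16–18 hours, an 8–9 hour release and another block. Hold the third in G2 with the Cdk1 inhibitor RO-3306, starting from about 9 µM for 16–20 hours.
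4. Lyse quickly on ice at the end of arrest. Waiting after washout allows one line to enter mitosis ahead of the other.
5. Equalize protein and compare patient with corrected cells within each set, using at least three independent experiments.
6. Blot for cyclin E to confirm G1/S and cyclin B1 to confirm G2, where phospho-histone H3 should be low. Also measure cleaved caspase 3 for death, total RhoA, and phosphorylated relative to total myosin light chain.

An excess seen only in G2 is compatible with a normal asynchronous reading. That pattern is not established across cell types, however, so every fraction deserves inspection. To connect an excess with the defect, attempt to restore rounding with Y-27632 or 5 µM blebbistatin. Include unsynchronized dividing cells, because arrest can disturb signaling.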